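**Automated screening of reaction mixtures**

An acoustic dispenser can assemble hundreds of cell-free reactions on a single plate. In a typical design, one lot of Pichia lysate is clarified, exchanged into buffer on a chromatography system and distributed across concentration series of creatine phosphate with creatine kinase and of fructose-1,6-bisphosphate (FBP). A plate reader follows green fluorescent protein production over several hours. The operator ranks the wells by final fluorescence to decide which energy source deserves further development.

However many wells are screened, all inherit the same lysate processing. Desalting probably depletes small molecules required for glycolysis, so it handicaps FBP against the self-contained creatine system. Before discarding FBP, prepare lysate without gel filtration or dialysis, desalt a portion, and dispense both series into both lysates with one reporter. In unfiltered material the ranking can invert, with FBP giving approximately twice the yield. Evidence for this is sparse, so confirm it with independent lots. Dispensing extra NAD and phosphate appears to be no substitute, and NAD can diminish output from unfiltered lysate.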